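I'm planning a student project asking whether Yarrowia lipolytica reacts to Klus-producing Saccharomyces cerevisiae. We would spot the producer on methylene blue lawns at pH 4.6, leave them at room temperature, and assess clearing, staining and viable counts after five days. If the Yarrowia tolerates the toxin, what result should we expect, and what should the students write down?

Your assessments are three views of one outcome, lost growth or survival. Whatever lies outside that outcome escapes them all, however reassuring their agreement. Pharmacists meet this when heat-flow, diffraction and infrared tests approve a milled powder despite substantial drug loss, probably from impact heating and shear. None of the three measures intact drug.

For a tolerant lawn, expect three negatives, whether it ignores the toxin or changes while surviving. Students could mistake the second for the first. Kodamaea ohmeri gives those negatives with Klus, yet later develops a white, raised halo rich in elongated cells. I can't predict that Yarrowia will, so check.

Spot a verified toxin-cured derivative alongside and continue incubating. Try readings every two days for two weeks, although the timing isn't established. Have students count elongated and normal cells beside both spots and in distant lawn. Nutrition also affects shape, so a toxin response should appear only beside the producer. Until then, they should write "no killing detected; morphology not assessed".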